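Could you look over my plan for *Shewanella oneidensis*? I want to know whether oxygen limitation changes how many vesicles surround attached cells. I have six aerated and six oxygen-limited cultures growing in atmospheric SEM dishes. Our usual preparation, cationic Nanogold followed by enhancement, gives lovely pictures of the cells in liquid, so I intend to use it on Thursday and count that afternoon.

Move the microscope booking to Friday, because you need an overnight membrane counterstain after the gold. Your usual preparation can give excellent cells with barely visible vesicles, probably because surface labeling deposits too little metal on them. Both conditions could then score low even if they differ greatly.

The remedy is a modified NCMIR stain, in which osmium binds lipid, thiocarbohydrazide anchors further osmium, and uranium and lead add contrast. Work in a fume hood, at room temperature except overnight. Each water wash below means about three changes of distilled water, three minutes apiece.

1. Fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. Apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes, then wash with water.
3. Gold-enhance for 10 minutes and wash with water.
4. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
5. Stain for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer. Wash with water after this and each remaining stain.
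6. Apply filtered 1% thiocarbohydrazide for 20 minutes.
7. Apply 2% aqueous osmium tetroxide for 30 minutes.
8. Hold overnight at 4 °C in 2% aqueous uranyl acetate.
9. Apply 0.4% lead citrate for 2 minutes.
10. Add about 10 mg/mL glucose to scavenge radicals, and image at 30 kV, up to about 20,000×.

The evidence is qualitative and comes from another species, so check purified *Shewanella* vesicles with and without counterstain before believing a low count. Stain a medium-only dish to recognize precipitates, and verify budding by negative-stain TEM.

Give counts per cell and per 100 µm². They cover only material retained within roughly 2–3 µm of the window, so measure the supernatant separately if you want total release.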